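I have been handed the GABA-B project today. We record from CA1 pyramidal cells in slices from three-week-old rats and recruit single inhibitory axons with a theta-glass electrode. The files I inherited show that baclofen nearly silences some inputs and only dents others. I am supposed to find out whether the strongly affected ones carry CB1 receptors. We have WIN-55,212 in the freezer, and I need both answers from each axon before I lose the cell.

My instinct is to put WIN last, since long applications barely wash out. But I only need a label, so partial suppression will do. I'll perfuse submerged 300 µm slices at 10-12 ml/min and 32 °C, give 1 µM WIN for 2 minutes, and stop without awaiting a plateau. Sensitive inputs should dip by roughly 40%, averaging in failures. About 5 minutes of plain washing should restore them, with no antagonist left occupying receptors. Evidence for this recovery is thin, so baclofen goes on only once I see a stable return to baseline.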